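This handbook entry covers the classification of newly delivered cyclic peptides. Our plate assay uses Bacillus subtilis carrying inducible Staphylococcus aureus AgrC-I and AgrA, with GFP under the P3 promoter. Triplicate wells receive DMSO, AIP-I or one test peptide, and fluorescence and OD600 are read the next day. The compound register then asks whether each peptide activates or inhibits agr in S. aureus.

Some peptides that inhibit agr in S. aureus activate this reporter, with AIP-III giving roughly 70% of the AIP-I response.

1. Compare AIP-I with DMSO first, because basal AgrA activity can leave only a twofold window.
2. Include AIP-III alone, to see how bright a native inhibitor can look.
3. Score blank-corrected fluorescence per OD600 as (sample − DMSO)/(AIP-I − DMSO), which removes the background.
4. Test every peptide against AIP-I, because apparent activators may lower its signal.
5. Confirm in an S. aureus reporter before registering, because neither direction nor size reliably transfers.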